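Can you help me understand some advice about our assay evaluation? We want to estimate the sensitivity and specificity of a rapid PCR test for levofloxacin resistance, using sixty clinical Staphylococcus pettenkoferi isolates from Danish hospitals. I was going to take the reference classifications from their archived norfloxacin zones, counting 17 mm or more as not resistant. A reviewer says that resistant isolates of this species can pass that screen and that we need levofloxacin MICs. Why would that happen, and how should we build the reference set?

The reviewer is right, although the cause is unsettled. Resistant S. pettenkoferi can give zones in the low to mid 20s and pass easily. This occurs in European clinical isolates with Bio-Rad discs, and you should assume the same for other brands.

One possibility is that the species' usual zone, around 36 mm, is so large that resistance can shrink it considerably without reaching the genus-wide cutoff. Another is that norfloxacin poorly detects certain lower-level or mutation-specific resistance in any staphylococcus, so some zones might barely shrink. Direct MIC testing works in both cases.

For your evaluation, a resistant isolate that passed the screen would carry the wrong reference label. If your PCR detected it, you would score a false positive, and if it missed it, you would score a true negative.

Run levofloxacin broth microdilution on all sixty, regardless of zone or PCR result. Label MICs above 1 mg/L resistant and those above 0.001 up to 1 mg/L susceptible at increased exposure, then calculate sensitivity and specificity against those labels.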